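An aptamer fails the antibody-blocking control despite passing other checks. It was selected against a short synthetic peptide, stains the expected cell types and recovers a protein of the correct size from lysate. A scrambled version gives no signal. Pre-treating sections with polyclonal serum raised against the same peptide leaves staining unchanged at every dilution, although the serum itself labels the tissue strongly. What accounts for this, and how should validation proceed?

Most likely the aptamer and the antibodies simply do not compete. Even 14 residues can hold two epitopes, and a polyclonal serum can be dominated by antibodies to one, leaving the other free at any dilution. It may also recognise a different conformation of the fixed protein. The failed block is therefore inconclusive.

The next possibility is that the protocol lets the aptamer win. Strong labelling needs only a fraction of sites occupied, whereas blocking needs nearly all, and a concentrated probe can take over as antibodies dissociate after washing. The remaining serious possibility is that the aptamer binds another protein of similar size in the same cells, which neither the scramble nor the band size excludes.

To test for a second epitope, capture the serum's antibodies on protein A beads and incubate for an hour with or without 3 µM peptide, then for an hour with 1 µM aptamer, washing three times after each step. Elute with 0.15 M NaOH, neutralise with equimolar HCl and quantify by qPCR. Peptide-dependent enrichment, absent with pre-immune beads or the scramble, supports separate epitopes.

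On sections, pre-incubate and apply 250 nM aptamer with a 50-fold molar excess of recombinant target. Staining should fall while an unrelated aptamer's does not. Also western blot the pull-down with the antiserum, alongside input and a scrambled pull-down. If the input is positive but the recovered protein is not recognised, identify it by mass spectrometry before going further.

If the beads show no enrichment, immobilise the peptide on a plate at low density and test whether the serum reduces aptamer binding compared with non-immune serum. If it does, repeat on sections with affinity-purified antibody at about 50 to 100 µg/ml overnight at 4°C, then keep it present during a 20 to 30 minute incubation with the lowest workable aptamer concentration. Purified antibody also avoids serum nucleases, which can degrade the aptamer and mimic blocking.

If beads, competition and blot agree, keep the aptamer and report binding consistent with an uncovered epitope. Additional targets remain possible, so rest the final validation on loss of staining in knockout tissue or knockdown cells fixed the same way. If neither is available, combine mass spectrometry with gain of staining in transfected cells and co-staining with an antibody to a different region. Staining that persists after confirmed loss of the protein is the reason to abandon it.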